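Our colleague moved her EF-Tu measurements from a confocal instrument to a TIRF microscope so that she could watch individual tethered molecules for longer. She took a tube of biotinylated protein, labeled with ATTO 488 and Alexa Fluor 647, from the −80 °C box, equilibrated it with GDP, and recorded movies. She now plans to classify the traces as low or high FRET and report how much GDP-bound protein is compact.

Calling every high-FRET trace compact could overstate the answer and even suggest a long-lived state that fresh protein lacks. Freezing and thawing this labeled protein sometimes creates a population at efficiency 0.9–1, even with flash-freezing in 25% glycerol. Changing microscopes does not remove something already present in the tube, and a real compact peak near 0.8 can overlap it.

She should label a new batch just before imaging, keep it on ice away from light, and measure it without freezing. Replicate GDP and nonhydrolyzable GTP analog references should use the same surface and settings, with the analog shifting molecules toward compact.

She can then compare the fraction of doubly labeled molecules above 0.9 in her original GDP movies with the fresh value. If the excess is greater than fresh replicates vary, the movies need replacing. Discarding only the highest traces would also lose real compact molecules. Nobody has established the cause or frequency of this artifact, and a good tube says little about its neighbors, so each backup needs its own check.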